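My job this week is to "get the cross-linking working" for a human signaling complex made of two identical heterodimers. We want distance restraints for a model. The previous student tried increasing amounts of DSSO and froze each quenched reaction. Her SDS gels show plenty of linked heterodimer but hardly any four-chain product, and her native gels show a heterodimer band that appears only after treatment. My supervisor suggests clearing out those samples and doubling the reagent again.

Before doubling anything, I should ask whether it already worked. Linked heterodimers suggest the DSSO was active, which I'll confirm on reducing and nonreducing SDS gels with untreated controls. If the two halves touch through a small patch, or one without lysines, I could add reagent forever and barely join them.

That same patch might explain the native band. Perhaps modification loosens it enough for electrophoresis to finish the job, leaving the complex in the tube intact. The mechanism is conjecture, and real dissociation remains possible.

So gel filtration comes first, and the freezer stays as it is. I need a column that separates the whole complex from both a single heterodimer and an eight-chain species. I'll run untreated protein, then a treated sample, matching concentrations and using physiological buffer.

Matching elution means I digest that peak. Extra species mean I take only well-resolved four-chain fractions, and I start over only if those won't supply a digest. If even untreated protein separates during the run, I'll measure its size in solution another way, at the reaction concentration.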